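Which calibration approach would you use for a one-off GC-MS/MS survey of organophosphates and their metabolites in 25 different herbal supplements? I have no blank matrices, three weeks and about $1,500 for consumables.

I'd screen every product with a single matched spike, then quantify the positives by standard addition. That needs no blanks and corrects for each supplement's own matrix effect. A solvent curve with analyte protectants is useful for estimating levels, but can be badly biased for oxons and other polar metabolites, and a full set of labeled standards would exceed your budget.

In week one, set up citrate-buffered QuEChERS with 1 to 2 g of sample, 10 mL of water and 10 mL of acetonitrile, followed by PSA/C18 cleanup and light acidification. Check linearity and try your three hardest products. Use triphenyl phosphate to monitor injections, and put the same protectant mix in every vial.

In week two, run each product unspiked, spiked after cleanup and spiked before extraction, at perhaps 0.05 mg/kg. Those 75 injections show what is present and separate matrix effects from preparation losses. If you want to claim a lower reporting limit, spike at that level, so each non-detect is backed by evidence from that product.

In week three, split each positive extract into four equal aliquots and add zero, one, two and three times the estimated amount, keeping volumes equal and staying in the linear range. Extrapolate to get the concentration, and confirm identity by retention time and ion ratio. This doesn't correct for extraction losses, so make the additions before extraction wherever recovery was below about 70%.

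I'd allow roughly $700 for standards, $450 for extraction supplies and $350 for liners, vials and protectants. Order the standards now, because metabolites are often missing from stock mixes.

If nearly everything is positive, a single addition at two to three times the native level is a reasonable shortcut. A pooled matrix curve also works for similar products whose spike responses agree within about 20%. If your metabolites include dialkyl phosphates, those need derivatization or LC-MS/MS, so I'd leave them out of this survey.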